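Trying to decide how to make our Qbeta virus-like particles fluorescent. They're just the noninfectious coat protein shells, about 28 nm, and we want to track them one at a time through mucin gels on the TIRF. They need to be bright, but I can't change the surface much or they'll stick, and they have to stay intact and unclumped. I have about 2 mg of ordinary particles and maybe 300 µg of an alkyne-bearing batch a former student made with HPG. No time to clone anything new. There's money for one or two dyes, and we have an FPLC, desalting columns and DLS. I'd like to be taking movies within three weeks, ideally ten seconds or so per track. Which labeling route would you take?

I'd lightly label the ordinary particles with Alexa Fluor 647 NHS ester. About 20 to 40 dyes each should give ten-second tracks while sparing most surface amines.

1. Exchange 0.5 mg into 0.1 M bicarbonate, pH 8.3, at 2 mg/mL.
2. Split it and try 0.3, 1 and 3 dyes per coat subunit for an hour at room temperature.
3. Desalt, purify by size exclusion, and check loading by absorbance and clumping by DLS.
4. Image at low power with 20 to 30 ms frames. Matching diffusion at two loadings suggests the dye isn't causing sticking.

If it sticks or blinks, try ATTO 488 NHS ester. Keep the HPG batch in reserve, since mature wild-type Qbeta coat protein lacks methionine and will barely click unless your student used a methionine mutant.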